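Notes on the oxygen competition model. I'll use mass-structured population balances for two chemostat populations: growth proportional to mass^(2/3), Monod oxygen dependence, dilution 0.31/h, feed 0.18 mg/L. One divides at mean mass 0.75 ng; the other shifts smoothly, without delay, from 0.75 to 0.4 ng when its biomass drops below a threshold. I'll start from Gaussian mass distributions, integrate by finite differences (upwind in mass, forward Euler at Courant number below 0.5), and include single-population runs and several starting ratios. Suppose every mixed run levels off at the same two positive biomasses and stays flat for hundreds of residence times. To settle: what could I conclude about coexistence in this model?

The model supports stable coexistence on one limiting resource, at these parameters and over the starting ratios tested.

Could time-stepping have manufactured the plateau? Forward Euler adds the time step multiplied by the rate of change, so the state stays fixed only where that rate is zero. Its fixed points are therefore equilibria of the mass-discretised equations, whatever the step size. Upwinding broadens the mass distributions and can shift the exact biomasses a little, but it acts on both populations, and the Courant number is safely within the advective limit. Hundreds of residence times, at about 3.2 hours each, would expose even a growth deficit of 1% of the dilution rate as a severalfold decline. Reaching the same endpoint from different ratios also indicates attraction to that state.

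The mechanism is density-dependent feedback. Specific growth scales as mass^(-1/3), so dividing at 0.4 ng gives roughly a 23% advantage over 0.75 ng. The switching population gains this advantage when scarce and gives it up as it recovers, until both populations grow at 0.31/h.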